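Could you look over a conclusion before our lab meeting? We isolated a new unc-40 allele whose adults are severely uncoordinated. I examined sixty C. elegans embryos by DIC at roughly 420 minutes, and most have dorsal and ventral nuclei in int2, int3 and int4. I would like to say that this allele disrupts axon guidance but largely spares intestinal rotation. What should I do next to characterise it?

Hold off on that claim, because a severe allele could give you the same images. In netrin pathway mutants, nuclei can settle dorsally and ventrally within cells that still occupy the left and right sides. More DIC counts will not resolve this. You need to see whether the contacts between the cells have moved.

Put an intestinal membrane marker and a differently coloured general membrane marker into your allele, wild type and an established strong unc-40 mutant. Take confocal stacks about every eight minutes, beginning before rotation starts at around 340 minutes. Score at about 395–440 minutes, after checking that this catches rotation in your wild type before movement spoils the images.

Make transverse views of each ring, using the four cells of int1 and the germ cells at int5 to keep your place. Mark the ventral midline at the ventral neurons, and the dorsal midline at the hypodermis between the dorsal muscles.

Now locate both contacts. In a rotated ring, they have shifted the same way around the gut, so that one cell is roughly centred dorsally and its partner ventrally. Contacts near the midlines mean failure. Dorsal interdigitation or one displaced edge does not qualify as rotation. Tally a three- or four-cell second ring separately, since that reflects failed intercalation.

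Trace every rotated ring back to identify the original right cell. It should advance clockwise, viewed from the anterior, to lie beneath the left dorsal muscles. With netrin signalling lost, expect int2 to turn in about a third of embryos, usually backwards.

Finally, compare stage-matched embryos ring by ring. The reference mutant should almost never rotate int3 or int4, while most wild-type embryos should complete all three turns. You can say your allele spares rotation if it resembles wild type in both boundary movement and direction.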